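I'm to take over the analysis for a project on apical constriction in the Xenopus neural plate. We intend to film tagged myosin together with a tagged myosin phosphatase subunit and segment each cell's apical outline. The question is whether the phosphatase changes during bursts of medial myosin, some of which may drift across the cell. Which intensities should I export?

Outline means alone could fool me. In basal pulses of fly follicle cells, the phosphatase oscillates at the myosin patch while the cell's basal mean hardly changes. My money's on losses elsewhere on that surface canceling the gain. Frog apical pulses may be different, but a local trace is a cheap first try. I'll put a small box on the myosin burst, follow it if it drifts, and plot both channels against their full apical means. I'll export both scales and won't call the phosphatase steady unless both are flat.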